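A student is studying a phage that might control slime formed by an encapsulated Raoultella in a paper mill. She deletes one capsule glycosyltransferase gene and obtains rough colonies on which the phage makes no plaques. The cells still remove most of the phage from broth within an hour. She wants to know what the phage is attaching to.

Rough colonies show only that bulk capsule is gone.

**Must there be another receptor?** No. Rough mutants, even ΔwcaJ, can keep large polysaccharide and adsorb most phage, while lookalikes bind almost none.

**What should she do?** She should compare wild type and at least two different capsule mutants, measuring adsorption at 10 and 60 minutes and examining extracted polysaccharide on an alcian blue gel.

**What would implicate leftover polysaccharide?** Binding would climb only where large polymer remains. Evidence comes from Klebsiella and is mixed, so she should check whether a capsule-specific depolymerase removes the binding.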